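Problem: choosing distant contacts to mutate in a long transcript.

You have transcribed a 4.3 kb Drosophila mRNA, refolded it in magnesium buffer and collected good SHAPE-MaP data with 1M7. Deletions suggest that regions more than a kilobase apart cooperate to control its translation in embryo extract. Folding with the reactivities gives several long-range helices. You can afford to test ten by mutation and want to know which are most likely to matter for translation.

Draw candidates from a fold without SHAPE data as well as from your current model.

SHAPE describes the dominant conformation of the refolded RNA. The software adds a pairing energy of m × ln(reactivity + 1) + b, which penalizes reactivities above about 0.36 when m = 2.6 and b = −0.8 kcal/mol. A contact that forms briefly or needs extract proteins can therefore vanish from the model. More sampling or small changes to m and b may not bring it back.

1. Fold the whole transcript with SHAPE and again with thermodynamics alone. Set no maximum pairing distance, force only independently verified structures, and sample suboptimal structures in both runs.
2. Pool the long-range helices and label them shared, SHAPE-only or thermodynamics-only.
3. Give every class some tests, for example four, three and three. Rank by pairing probability within each class, since averaging the runs buries helices unique to one.
4. Keep thermodynamics-only candidates even when a strand is reactive or has a local partner. Functional partners can lie in hairpin loops or competing helices, and probing the same preparation again cannot exclude them.
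5. Look also for complementary segments that the SHAPE model brings close without pairing them. Measure closeness by the base pairs crossed between them, and treat a few tens as a hint.
6. Mutate each strand separately, then combine the mutations to restore pairing. Express translation as a fraction of wild type. A double mutant clearly above both singles and their product supports pairing, even with partial rescue. Retest weak effects with competitor mRNA or limiting extract.

The evidence for this approach is thin. Its false-positive rate is unknown, and the split and the closeness hint are untested, so record which classes yield rescues. A contact absent from both folds may still be real, partly because standard folding excludes pseudoknots.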